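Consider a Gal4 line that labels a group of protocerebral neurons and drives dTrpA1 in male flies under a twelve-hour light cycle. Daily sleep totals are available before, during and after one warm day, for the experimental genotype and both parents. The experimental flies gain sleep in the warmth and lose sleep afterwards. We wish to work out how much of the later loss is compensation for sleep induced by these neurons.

Dividing sleep lost by sleep gained would give a "fraction compensated" even if the gain never caused the loss. To see why, follow what the measurement contains.

For either phase, define E = (experimental sleep − its baseline) − (control sleep − its baseline). This removes baseline differences and the shared temperature response, leaving the consequences of activating every labelled cell.

Many brain drivers also label the ventral nerve cord. Assuming for illustration that contributions add, write B for brain and C for cord:

E(activation) = B(activation) + C(activation)

E(recovery) = B(recovery) + C(recovery)

A positive B(activation) with a negative C(recovery) produces the observed pattern even when B(recovery) is zero. Parental controls lack both terms, so they cannot separate them, and neither can video or arousal tests. We need to remove C, which leads to the procedure.

1. Cross the driver to UAS-dTrpA1 with and without tsh-Gal80, and make driver-only and effector-only controls for both backgrounds.
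2. Confirm that C is removed and B retained by imaging GFP in cord and brain at identical settings. The reasoning fails if the target expresses tsh.
3. Record all genotypes together at 22°C, for 24 hours at 29°C, and through at least one recovery day, using males on the original light cycle.
4. For each phase, estimate D = E(without Gal80) − E(with Gal80) and its confidence interval. Test D itself, rather than comparing significance labels.

If induction is comparable but the recovery effect vanishes, the loss requires tsh-expressing cells, probably in the cord, and is not compensation. Comparable induction matters because a smaller gain could also shrink true rebound. If both effects persist, compensation is possible but unproven. If both vanish, neither belongs to the target alone.

B includes all spared cells, so localising it requires drivers that share the off-target pattern but lack the target. Video and arousal tests must still establish sleep. Experimental support for this separation is narrow, so measure D for each new driver and condition.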